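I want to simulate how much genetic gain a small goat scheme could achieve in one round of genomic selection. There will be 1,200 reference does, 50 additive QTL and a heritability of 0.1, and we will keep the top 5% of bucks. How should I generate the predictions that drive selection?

Best answer: Notice that only a few of your inputs sit near anything causal. When influence is that concentrated, shrinking all inputs alike probably wastes an opportunity that a selective learner can take. GBLUP treats markers alike, whereas trees can focus on those near large QTL, so using GBLUP alone may understate the attainable gain.

A tuned random forest can outrank GBLUP at around 50 QTL even with no interactions, and a reference and heritability as low as yours help its case. That rests on limited simulation evidence, so run both. Tune on a spare replicate, select bucks with each model in the same 20 replicates, and compare their mean true breeding values as paired differences. Add runs with 100 and 5,000 QTL before generalising, because forests lose accuracy as loci multiply and GBLUP hardly changes.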